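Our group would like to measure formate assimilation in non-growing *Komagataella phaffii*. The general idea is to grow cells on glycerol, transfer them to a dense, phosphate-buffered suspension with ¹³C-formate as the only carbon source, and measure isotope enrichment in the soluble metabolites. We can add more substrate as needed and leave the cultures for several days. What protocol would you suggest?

Enrichment in a free metabolite reflects the carbon that has recently passed through its pool. Molecules are continually made and used, so label can go down as well as up. In cultures like yours it does both: it rises early, then is lower by day three than on day one, despite repeated additions of formate. A long incubation thus underreports assimilation.

Begin with 30 mM sodium ¹³C-formate and parallel unlabelled cultures. One practicable routine, not yet compared with others, is to measure formate at 7, 17 and 22 hours and return it to 30 mM each time. Collect the cells at 24 hours.

To justify a later collection under different conditions, pilot it in duplicate with unlabelled controls, sampling at 24 hours and the later time, both 2 hours after feeding. Look at serine, glycine and aspartate, since methionine holds its label and can conceal the loss. Extend only if clear labelling is maintained or improves, and then keep that exact feeding routine. Otherwise, stop at one day.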